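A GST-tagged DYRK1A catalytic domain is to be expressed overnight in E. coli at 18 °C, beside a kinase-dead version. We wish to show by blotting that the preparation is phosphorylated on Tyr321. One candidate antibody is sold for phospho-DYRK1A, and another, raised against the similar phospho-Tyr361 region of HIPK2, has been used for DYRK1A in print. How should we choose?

Consider how much the negative control removes. An inactive kinase lacks autophosphorylation everywhere, so antibodies that bind the wrong sites pass this test as easily as those that bind the right one.

Choosing the best contrast between our two proteins could therefore overstate activation-loop phosphorylation. Indeed, despite its similar epitope and published use, the HIPK2 antibody detects bacterial DYRK1A-Y321F, probably at other phosphotyrosines. The two-lane contrast supports tyrosine autophosphorylation without locating it.

Express Y321F under the same conditions, and probe all three proteins with both candidates and a general phosphotyrosine antibody. Take kinase-dead as background and divide by the GST signal. Reject as not site-specific any candidate that detects Y321F. Accept one that detects only wild type, provided that Y321F still autophosphorylates elsewhere. If neither qualifies, map the site by tandem mass spectrometry.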